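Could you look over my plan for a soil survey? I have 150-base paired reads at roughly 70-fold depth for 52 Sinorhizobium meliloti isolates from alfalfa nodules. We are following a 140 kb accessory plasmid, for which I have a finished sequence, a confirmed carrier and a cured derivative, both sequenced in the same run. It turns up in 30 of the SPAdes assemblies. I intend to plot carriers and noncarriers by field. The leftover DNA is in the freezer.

Hold the plot until you have examined the reads of the other 22. SPAdes can omit a well-sequenced plasmid entirely, from the graph as well as the contigs, so 30 is a lower bound. I cannot say how often this happens in rhizobia.

1. Align each isolate's trimmed reads against its own assembly plus the plasmid, so that shared regions register as ambiguous.
2. Work out the fraction of plasmid bases covered and the ratio of median plasmid depth to median chromosomal depth. Calibrate both on your carrier and cured strain.
3. Score nearly full coverage at carrier-like depth as positive. Disregard signal limited to mobile elements. Very shallow coverage could mean contamination or rare carrier cells.
4. Try plasmidSPAdes and repeat the search, but never let its failure overrule the mapping. A plasmid this large may sit near chromosomal depth, where that program misses it.
5. Settle uncertain isolates by PCR on your frozen DNA.

Label the remaining negatives "not detected in the reads", since loss before sequencing is still possible.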